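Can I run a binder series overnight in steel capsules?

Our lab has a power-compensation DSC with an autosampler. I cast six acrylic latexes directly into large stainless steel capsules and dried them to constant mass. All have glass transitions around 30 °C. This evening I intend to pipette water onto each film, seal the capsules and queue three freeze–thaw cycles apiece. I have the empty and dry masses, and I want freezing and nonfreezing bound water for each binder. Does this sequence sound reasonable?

Best answer: Submerge the open capsules in excess deionized water for seven days first. Room temperature is a reasonable choice. Water must diffuse into the dried polymer whatever calorimeter you own, and a few thermal cycles probably give it too little time. Tonight's run could miss up to about half the bound water and show no freezing bound water at all.

Your films take in water mainly through one face, so keep them thin and equally thick. Weigh spare capsules daily, dried outside and blotted within. If they are still gaining, quote your results for that fixed immersion time.

Then seal, weigh and subtract the capsule and dry film masses to get total water. Heat, cool and heat between −60 and 60 °C at 5 °C/min, and integrate the next cooling scan. Free water freezes near −20 °C, and freezing bound water at about −40 to −50 °C. Divide each heat by a stated crystallization enthalpy to get its mass. Whatever water remains is nonfreezing. Express both bound fractions per gram of dry polymer.

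The week rests on only a few related formulations, so those daily weighings are your check that it suits this geometry.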